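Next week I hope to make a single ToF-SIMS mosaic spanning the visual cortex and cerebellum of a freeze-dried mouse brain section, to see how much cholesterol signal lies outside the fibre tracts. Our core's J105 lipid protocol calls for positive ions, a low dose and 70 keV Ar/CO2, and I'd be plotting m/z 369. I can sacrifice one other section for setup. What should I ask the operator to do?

Have the operator start with water clusters, which show cholesterol clearly outside the tracts. Your protocol's beam makes cerebellar grey matter look virtually cholesterol-free. For all its gentleness, it gives a weaker m/z 369 peak than 40 keV C60, and even C60 nearly misses grey matter in some facilities.

On the setup section, request dose-matched positive-ion images of adjoining, previously unexposed cortex with water and Ar/CO2. If water wins by considerably more than the scatter across areas, the standard protocol undercounts grey-matter cholesterol. Put water on the booking form for your mosaic.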